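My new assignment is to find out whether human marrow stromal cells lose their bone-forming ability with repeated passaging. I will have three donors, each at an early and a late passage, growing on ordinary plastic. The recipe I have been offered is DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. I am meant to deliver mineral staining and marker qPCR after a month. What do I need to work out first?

I need both passages to see the same phosphate. β-Glycerophosphate won't ensure that, because it has to be hydrolyzed. Every feed knocks free phosphate down, and the recovery depends on the donor and quickens with differentiation. A slow culture would get a smaller dose, and markers shift with dose, probably in part as a direct response to dissolved phosphate. I would be mixing up capacity and exposure.

So I'll combine dibasic and monobasic sodium phosphate solutions to pH 7.4 and add 3 mM in its place. With the 1 mM already in DMEM, that makes a fairly stable 4 mM. The rest will be low-glucose DMEM, 10% fetal bovine serum, 20 mM HEPES, 100 nM dexamethasone and 50 µM ascorbate-2-phosphate, replaced twice a week for 28 days. For qPCR, I also need induced wells with no extra phosphate.

I should expect less mineral than the old recipe gives. That heavier deposit has a lower calcium-to-phosphate ratio, likely from spontaneous precipitation, and it stains positive all the same. I'll therefore fix spare layers for 30 minutes in 4% paraformaldehyde in Tris-buffered saline, rinse twice with that saline, and leave them in 1 M hydrochloric acid at 37 °C for 48 hours. Colorimetric assays will give me moles of calcium over moles of phosphate, to set against bone's 1.63. The extract includes non-mineral ions, so identifying the phase will take X-ray diffraction.

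Different labs get different results here, so my first run will test no supplement, 3 mM sodium phosphate, and β-glycerophosphate at 3 and 10 mM, in two donors and cell-free wells. I'll measure medium phosphate on either side of feeds and the ratio on day 28. No mineral, a low ratio or deposits without cells will mean adjusting the dose. Otherwise, I'll compare passages at 3 mM sodium phosphate, using one serum batch.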